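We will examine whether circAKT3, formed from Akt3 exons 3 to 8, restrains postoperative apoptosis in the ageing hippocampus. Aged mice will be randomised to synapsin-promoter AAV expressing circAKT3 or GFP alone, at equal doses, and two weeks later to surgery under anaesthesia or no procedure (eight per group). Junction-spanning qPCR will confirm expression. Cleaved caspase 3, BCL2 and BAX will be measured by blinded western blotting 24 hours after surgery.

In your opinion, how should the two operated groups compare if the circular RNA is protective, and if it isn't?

The first consideration is whether the vector could raise ordinary AKT3, a survival kinase, and so mimic protection by the circle. Exons 3 to 8 supply roughly 700 nucleotides against about 1,440 for the full coding sequence, so even uncircularised transcripts cannot encode the complete kinase. The circle is also made from the vector, so it does not consume endogenous Akt3 precursor RNA. A misleading result would require a substantial indirect change in the native gene, which nothing here suggests. An AKT3 blot and qPCR outside the cloned exons would check this in the same samples.

Timing could matter if expression lagged behind the injury. AAV expression generally appears in roughly one week and approaches a plateau at three to four weeks. At two weeks it may be submaximal, but circles typically persist for a day or more, against hours for many messenger RNAs, and should have accumulated usefully. The junction qPCR will confirm this. Caspase activation develops over hours to days, so sampling at 24 hours is reasonable.

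Dilution by untransduced cells limits the visible effect. As a rough illustration, if transduced neurons contribute 60% of the surgery-induced signal and protection halves their contribution, a rise to 2.5 times baseline becomes about 2.05 times. Rescue can therefore look partial, but its direction is unchanged.

If circAKT3 is protective, operated circAKT3 mice should show less cleaved caspase 3 than operated GFP mice, probably with lower BAX, higher BCL2 and a higher BCL2 to BAX ratio. Their values should move towards those of unoperated mice, with a smaller surgery-induced change than under GFP. If it is not protective, both operated groups should show similar apoptotic changes despite confirmed expression, or the circAKT3 group should look worse if it is harmful. Either reading requires that surgery raises apoptosis in the GFP mice.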